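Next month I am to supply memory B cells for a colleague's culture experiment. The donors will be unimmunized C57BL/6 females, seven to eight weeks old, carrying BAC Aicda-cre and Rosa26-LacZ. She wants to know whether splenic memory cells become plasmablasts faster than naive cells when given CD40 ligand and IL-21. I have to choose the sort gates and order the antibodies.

Most people would collect mature LacZ⁺hCD2⁻ cells, exclude germinal center cells and stop there. But in donors like ours, T2 cells that haven't finished maturing are labeled roughly as often as mature cells. I could be handing her two tubes that both contain plenty of naive cells.

Reports from different labs are mixed, so I'll run a pilot on about three unimmunized females of the same cross and age. With a Cre-negative sister setting the cutoff, I'll read LacZ in splenic CD93⁺ T2 cells, mature hCD2⁻ non-germinal-center cells and germinal center cells. Nearly blank T2 cells and well-labeled germinal centers would let me use the simple sort.

Substantial T2 labeling would mean that each cell needs another sign of memory. My first attempt would take labeled hCD2⁻ mature cells with IgG or IgA, along with non-marginal-zone IgM⁺ ones showing CD73, CD80 or PD-L2. How pure that would be is unsettled, but I'd rather sacrifice some yield than rely on LacZ alone. I'll order those antibodies and schedule the pilot.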